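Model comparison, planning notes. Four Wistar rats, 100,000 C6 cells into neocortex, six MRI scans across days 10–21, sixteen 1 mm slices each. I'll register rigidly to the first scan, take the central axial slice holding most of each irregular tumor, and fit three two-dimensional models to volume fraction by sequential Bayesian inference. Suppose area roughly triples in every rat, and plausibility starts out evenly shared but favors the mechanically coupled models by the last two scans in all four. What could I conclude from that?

Sequential inference reweights each model by how well it predicted the newest scan, averaged over its parameters, so extra flexibility has to earn its place. Mechanical coupling slows spread as stress builds. Small tumors deform little tissue, so the models should look alike early and separate as the mass grows.

Could the pattern be an accident of the slice? Tripling the area means roughly a 70% increase in radius, far more than a small registration error would produce near a tumor's widest section. An odd lobe could favor one model in one rat, but all models face the same slice, and four differently shaped tumors are unlikely to give the same shift at the same stage by accident.

I could conclude that mechanical coupling describes later growth in these central sections better than reaction–diffusion alone, while the early scans cannot distinguish them. That is consistent with increasing mechanical restraint, though stress itself is unmeasured. I would use the coupled models for late forecasts and report each rat's plausibility over time.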